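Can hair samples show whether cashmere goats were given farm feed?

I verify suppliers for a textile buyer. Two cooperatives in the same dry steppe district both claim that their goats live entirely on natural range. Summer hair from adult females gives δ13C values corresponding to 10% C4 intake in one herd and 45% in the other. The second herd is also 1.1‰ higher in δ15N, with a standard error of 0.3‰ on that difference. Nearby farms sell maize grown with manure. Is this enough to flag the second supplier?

Best answer: No, because goats eating wild saltwort, amaranth and foxtail could grow hair like this. Those C4 plants can carry more nitrogen-15 than the C3 herbs beside them on unfertilised ground. Your two signals may therefore both come from a difference in range plants.

Work out what natural browsing predicts as D × (f2 − f1), where D is wild C4 minus wild C3 δ15N and each f is a herd's C4 fraction. Provisionally set D to 2.3‰, which suits grassland like that of semi-arid northern China. You get 2.3 × 0.35, or about 0.8‰. Taking that from 1.1‰ leaves 0.3‰, no larger than your standard error even before you allow for uncertainty in D and diet.

Repeat with 1–5‰ to cover different species, and with zero and a negative value, since findings vary and the pattern may not hold in your district. To find out, clip both plant types together at unmanured spots and weight them by what the goats eat.

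For now, report that range forage could account for the difference, though purchased feed is not excluded.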